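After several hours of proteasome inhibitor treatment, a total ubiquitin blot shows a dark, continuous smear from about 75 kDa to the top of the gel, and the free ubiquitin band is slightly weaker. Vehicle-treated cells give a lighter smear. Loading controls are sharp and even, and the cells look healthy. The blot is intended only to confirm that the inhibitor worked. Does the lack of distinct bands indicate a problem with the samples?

No, that smear is exactly what successful proteasome inhibition looks like. Thousands of different proteins accumulate, each carrying a variable number of ubiquitins, so their bands merge into a continuum. The slightly weaker free ubiquitin band fits too, because more of the pool is tied up in conjugates.

With a lighter vehicle lane and sharp, even loading controls, you have the confirmation you need and can carry on with these samples. If you want a number for the figure, measure the whole smear over the same range in each lane on an unsaturated exposure and normalize to your loading control.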